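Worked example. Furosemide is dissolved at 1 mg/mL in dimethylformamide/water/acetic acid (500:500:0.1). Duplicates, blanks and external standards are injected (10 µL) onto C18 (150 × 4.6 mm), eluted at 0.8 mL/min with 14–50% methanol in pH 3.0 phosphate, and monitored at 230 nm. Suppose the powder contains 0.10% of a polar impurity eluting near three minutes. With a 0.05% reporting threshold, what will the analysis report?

The diluent is half dimethylformamide, which absorbs appreciably at 230 nm and is barely retained on C18. This column holds roughly 1.5 mL of mobile phase, giving a dead time near two minutes, so dimethylformamide should emerge at roughly two and a half to three and a half minutes, on top of the impurity.

The amounts make this serious. Each injection contains 5 µL of dimethylformamide, nearly 5 mg, against 10 ng of impurity. That excess of roughly 500,000-fold overwhelms any difference in absorptivity and produces a broad, tailing, probably off-scale peak. The blank will reveal its origin, but subtraction cannot recover a tiny signal from a saturated one. Duplicates and standards in the same diluent will share the interference.

The impurity will most likely be disregarded with the solvent peak and go unreported, although it is present at twice the threshold. To measure it, use a diluent transparent at 230 nm, such as aqueous acetonitrile, and confirm dissolution, early peak shape and recovery of a 0.10% spike.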